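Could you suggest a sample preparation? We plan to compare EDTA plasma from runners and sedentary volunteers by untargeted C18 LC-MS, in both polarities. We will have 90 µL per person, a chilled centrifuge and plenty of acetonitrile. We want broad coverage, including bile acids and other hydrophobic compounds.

You will have to remove protein, so ask what leaves with it. Whenever recovery depends on attachment, the portion measured is a biased one. Cell migration assays that count only cells clinging beneath a membrane miss those that crossed and dropped off.

Your risk is that the attached ones go missing. Hydrophobic metabolites probably follow carrier proteins into the pellet, so acetonitrile alone could leave peaks too weak and variable to reveal real group differences.

Acidify first. Add 10 µL of 10% formic acid to each 90 µL, vortex on removal from ice, then promptly add 400 µL of cold acetonitrile, chill and spin. In practice, this 1% pretreatment strengthens both polarities and tightens replicates mainly in positive mode. Don't use less or postpone it, because acidifying the finished extract won't restore the signal.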